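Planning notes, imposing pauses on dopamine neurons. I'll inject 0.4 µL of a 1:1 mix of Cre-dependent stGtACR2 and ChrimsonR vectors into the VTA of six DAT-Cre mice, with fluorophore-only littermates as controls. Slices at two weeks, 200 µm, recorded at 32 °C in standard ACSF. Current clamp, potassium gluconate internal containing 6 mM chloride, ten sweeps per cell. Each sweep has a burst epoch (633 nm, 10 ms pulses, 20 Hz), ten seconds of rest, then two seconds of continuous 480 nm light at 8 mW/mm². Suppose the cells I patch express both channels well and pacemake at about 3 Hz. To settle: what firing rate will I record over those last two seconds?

My electrode reports the voltage set by all the open conductances together, so I need to know what 480 nm light opens. It will saturate stGtACR2, but ChrimsonR also absorbs blue light, and at 8 mW/mm² I should assume substantial activation. Without functional stGtACR2, I would expect faster firing or depolarisation block. Could that excitation win with both present?

With 6 mM chloride inside and roughly 130 mM outside, chloride reverses near −80 mV, while ChrimsonR reverses near 0 mV. To bring their weighted average to a threshold of around −45 mV, ChrimsonR would need about 80% of the chloride conductance. However, stGtACR2 conducts much more per channel and is concentrated at the soma. With both well expressed, I would roughly estimate a severalfold advantage for chloride. Even three to one holds the cell near −60 mV, with a shunt that overwhelms the small pacemaker currents.

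I also wonder whether two seconds of chloride entry could erode that margin. Some accumulation is likely, but moving the balance to threshold at three to one would require internal chloride to more than double, against pipette exchange and extrusion. Even then, the shunt would oppose spiking, so I expect some upward drift at most.

Could silence itself mislead me? Dopamine neurons enter depolarisation block readily, which would also give no spikes. That would appear as a few shrinking spikes followed by a plateau around −40 mV or above, which is easy to recognise and unlikely with this conductance balance. Any pause following the red burst should end well within the ten seconds of rest.

I expect to record essentially 0 Hz over those two seconds, losing the six or so spikes that pacemaking would have produced. The membrane should sit at roughly −55 to −75 mV, with firing resuming after the light ends.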